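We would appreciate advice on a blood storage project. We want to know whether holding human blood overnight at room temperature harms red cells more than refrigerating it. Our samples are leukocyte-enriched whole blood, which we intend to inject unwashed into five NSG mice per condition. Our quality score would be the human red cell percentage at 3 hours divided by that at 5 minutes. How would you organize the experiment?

Change the product first: prepare leukoreduced packed red cells from both conditions after the hold. With your present material, the 5-minute sample catches a trough caused by early sequestration, and 3 hours falls within the apparent return. Scores will probably exceed 100%, and a higher score could simply mean a larger rebound.

Next, give weight-matched mice about one billion cells in 200 µl each. Unequal doses distort the comparison because clearance seems to saturate.

Even leukoreduced cells suffer early losses, which can approach half the dose or more. Include about 20 µl of washed mouse red cells whose fluorescence you have confirmed, and save some mixture for cytometry. Bleed at a fixed 2–3 minutes and at intervals through 24 hours. Your score becomes the blood's human-to-tracer ratio divided by the mixture's ratio. Show raw and baseline-normalized percentages too.

Add diamide-damaged cells as a positive control. They should separate from about 4 hours, so stopping at 3 could miss damage. These timings rest on limited evidence, so confirm them, and tracer stability, in a pilot.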